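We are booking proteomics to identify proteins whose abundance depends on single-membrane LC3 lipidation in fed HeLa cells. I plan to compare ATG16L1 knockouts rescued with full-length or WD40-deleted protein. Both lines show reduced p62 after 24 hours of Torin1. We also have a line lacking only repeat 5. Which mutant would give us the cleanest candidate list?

I would make K490A, which impairs single-membrane lipidation but preserves Torin1-induced lipidation. Either deletion could fill your list with ordinary autophagy substrates.

The repeat 5 line is the worst choice. An incomplete propeller essentially shuts down canonical lipidation and can stop FIP200 from binding its intact site. Removing the whole domain is gentler, but induction may run hours late and basal turnover may approach knockout levels. Your p62 endpoint can miss both problems.

Because you will harvest fed cells, test basal turnover first. Take stable, expression-matched candidates and full-length rescue, plus parental and knockout cells. Give azidohomoalanine for 18 hours, chase for two, and measure the label left after another 12. Higher retention means slower degradation. Compare the untreated lines with one another, since scaling each to its own control erases the defect.

Also follow LC3-II, with and without bafilomycin, through 0, 1, 3, 6, 12 and 24 hours of Torin1. The evidence is narrow, and other groups see little harm from domain removal, so let these checks decide, including for K490A.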